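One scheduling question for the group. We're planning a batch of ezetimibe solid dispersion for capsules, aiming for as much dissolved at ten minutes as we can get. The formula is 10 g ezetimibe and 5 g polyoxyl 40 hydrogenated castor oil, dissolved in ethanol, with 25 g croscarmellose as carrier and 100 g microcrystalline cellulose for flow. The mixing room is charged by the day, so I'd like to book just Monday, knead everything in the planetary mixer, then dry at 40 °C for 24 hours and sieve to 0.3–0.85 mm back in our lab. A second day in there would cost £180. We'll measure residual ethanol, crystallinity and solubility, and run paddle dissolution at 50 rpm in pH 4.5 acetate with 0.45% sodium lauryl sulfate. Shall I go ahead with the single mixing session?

A single session poses no obvious chemical problem. Ethanol swells croscarmellose far less than water does, drying at 40 °C is mild, and residual solvent will be measured. The surfactant in the medium should help wetting, although it cannot guarantee fast release from wherever the drug has been deposited.

That location matters here. Kneading everything together is normal for wet granulation, where the drug is usually a solid and the liquid only binds it. In this batch the liquid carries the drug, so every powder it wets becomes a carrier. Microcrystalline cellulose makes up 100 g of the 125 g of powder and could take up much of the solution intended for the croscarmellose. Ezetimibe dried within that weakly swelling cellulose would lose the rapid exposure that swelling croscarmellose provides. The extra surface might help limit crystallisation, and laboratories report mixed results on drying drugs with cellulose, so slower release is not certain, but the risk falls directly on the ten-minute result. The planned tests would detect it only after all 10 g had been committed.

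The cellulose is there for flow, which does not require it to meet the ethanol. Adding it later on Monday would still expose it to dissolved drug, so it is better added after drying. That need not cost £180, because the finished batch is only 140 g and can be tumbled in a closed jar in the lab. Fine cellulose could separate from the larger granules, but that is cheap to check.

Book Monday only, but knead just the ezetimibe and castor oil solution with the croscarmellose. Dry and sieve that material, then blend in the cellulose dry in the lab, checking drug content in capsules from the start, middle and end of filling. Confidence is high that one booking is enough, and moderate that this order will improve ten-minute dissolution.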